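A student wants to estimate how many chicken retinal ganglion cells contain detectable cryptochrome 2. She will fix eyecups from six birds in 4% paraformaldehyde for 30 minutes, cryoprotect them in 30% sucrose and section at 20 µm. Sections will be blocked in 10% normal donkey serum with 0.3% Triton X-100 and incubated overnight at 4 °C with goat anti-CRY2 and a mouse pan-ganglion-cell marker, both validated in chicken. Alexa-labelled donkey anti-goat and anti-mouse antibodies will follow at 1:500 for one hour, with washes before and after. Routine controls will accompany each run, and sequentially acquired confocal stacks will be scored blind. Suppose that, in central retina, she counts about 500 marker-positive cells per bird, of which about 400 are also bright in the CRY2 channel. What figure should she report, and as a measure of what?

Since the count rests on fluorescence, it is worth asking whether the secondaries could bind the retina directly and mimic CRY2. To matter, that binding would have to make many ganglion cell bodies bright. This is unlikely, because the sections are blocked with serum from the secondaries' host species, the dilution and washes are standard, and chicken immunoglobulin is only distantly related to goat or mouse IgG. Her routine no-primary control would also expose it.

Bleed-through from the ganglion cell marker could likewise create false double labelling, but sequential acquisition largely prevents it. The roughly 100 marker-positive cells per bird that are not bright for CRY2 also argue against the marker simply leaking into that channel.

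With clean controls, she should report that about 80% (400 of 500) of marker-positive ganglion cells in central chicken retina show detectable CRY2 immunoreactivity, giving the mean and spread across the six birds. That is a sound estimate of the proportion containing detectable cryptochrome 2 in that region at the time of collection. It does not give a whole-retina total or show that the other 20% lack the protein entirely.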